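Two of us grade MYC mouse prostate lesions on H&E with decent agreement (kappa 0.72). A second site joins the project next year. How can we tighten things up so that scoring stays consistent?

A kappa of 0.72 is a good start. The main job is getting your shared habits onto paper so the new site can reproduce them.

1. Review your disagreements together and turn them into written rules, anchored to the Bar Harbor classification and its 2013 update (Ittmann and colleagues). Concentrate on cribriform PIN versus microinvasion. Don't require striking nucleoli, since microinvasion in MYC mice tends to be less atypical than PIN.

2. Define what gets scored, such as worst lesion and percentage of glands affected per lobe, at fixed section levels.

3. Build an atlas with typical, borderline and artifact examples.

4. Train the newcomers on about 20 scanned slides, then test everyone on 40 to 50 different ones. Agree on the pass mark beforehand, for example a weighted kappa of 0.7 against consensus.

5. Share one fixation and staining protocol, and swap slides early to catch differences.

6. Score blind to genotype, age and treatment, with experimental groups balanced across sites.

7. Double-read 10 to 20% across sites and slip in reference slides every few months, retraining if agreement falls below the pass mark.

8. Name an adjudicating pathologist, with keratin 5 or p63 alongside smooth muscle actin or laminin staining for disputed invasion. Actin loss alone overcalls it, because cribriform PIN often loses nearly all its muscle while keeping basal cells. Reserve unequivocal carcinoma for infiltrating glands with no basal cells, and score apparent microinvasion separately.

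Look at the table of disagreements as well as kappa, since it reveals whether one site consistently grades higher. If the study is small, scanning everything for central reading by you two is simpler.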